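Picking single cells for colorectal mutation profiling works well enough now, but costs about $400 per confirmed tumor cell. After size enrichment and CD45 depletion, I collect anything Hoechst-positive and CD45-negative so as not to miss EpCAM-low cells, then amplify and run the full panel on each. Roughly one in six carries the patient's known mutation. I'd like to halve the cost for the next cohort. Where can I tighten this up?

Tighten what you pick, then screen before running the panel. After size enrichment and depletion, the largest group of Hoechst-positive, CD45-negative objects can be bare nuclei, which sort with cells but lack the surface antigens for depletion or staining.

Require an intact rim of cytoplasm in brightfield, and add fluorescent concanavalin A, which binds the exposed nuclear envelope. It also binds cell surfaces, so titrate it on intact cells and isolated nuclei, and stain before any fixation. Add glycophorin A for erythroblasts, and CD66b and CD16 for CD45-dim granulocytes, to the CD45 channel. Put CD31 and CD41, for the rarer endothelial cells and megakaryocytes, in a separate one if possible, and exclude only continuous staining, because platelets stuck to tumor cells give puncta. Use a viability dye if the cells are unfixed. Record EpCAM to rank candidates without requiring it, so you keep the EpCAM-low cells.

Reaching one in three would roughly halve your cost on its own. The mix varies by platform and some bare nuclei could be tumor-derived, so first compare any saved picking images with their genotypes.

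Next, screen each amplified cell for the patient's known mutation and run the full panel only on positives. You currently spend about $67 per picked cell, and five of every six panels go on unconfirmed cells. Test a diluted aliquot of the whole-genome amplification product by allele-specific qPCR or Sanger sequencing, usually for a few dollars to $10 per cell, plus assay setup.

Whether screening alone is enough depends on your cost split. If picking and amplification cost $20, the panel $47 and screening $4, six candidates and one panel come to about $190. If picking, amplification and screening together exceed about $25 per cell, you will also need the better hit rate.

Some negatives will be real tumor cells with failed amplification or allele dropout. Your existing data are the quickest way to tell: good coverage with both alleles at germline heterozygous sites suggests normal cells or their nuclei, while patchy coverage and lost alleles point to amplification. If the latter dominates, shorten the time to lysis, minimize fixation and add a multiplex quality PCR.

Before switching, try the screen on 30 to 50 stored products you have already sequenced. Use two truncal mutations where possible, such as APC plus KRAS or TP53, and accept either. Keep the negatives frozen, since shallow copy-number sequencing can rescue convincing candidates later.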